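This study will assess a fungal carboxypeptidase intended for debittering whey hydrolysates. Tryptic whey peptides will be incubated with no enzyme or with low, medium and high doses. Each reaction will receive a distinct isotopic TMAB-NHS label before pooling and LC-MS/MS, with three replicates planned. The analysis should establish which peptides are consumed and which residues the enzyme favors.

The natural first move is to calculate a ratio for every peptide and call each decrease cleavage. That risks false substrates. In tryptic libraries treated with carboxypeptidase D and labeled with TMAB at pH 9.5, peptides containing Cys, Tyr or His differ among channels in ways unrelated to dose. Our digest and reagent batch may not share the problem, so we will check for it and restrict quantification as a precaution.

**Tag allocation.** Labels will be reassigned in each replicate. A decrease that accompanies the enzyme supports cleavage, whereas one that accompanies a label points to the reagent.

**Identification.** The search will specify TMAB at N-termini and Lys and accept nontryptic C-termini. Variable modifications will comprise oxidation of Met, single (+125.897 Da) and double (+251.793 Da) iodination of Tyr and His, and cyanylation of Cys (+24.995 Da).

**Eligibility.** The principal rule is that any sequence containing Cys, Tyr or His is ineligible, whether or not a modified version is detected. Discarding only modified matches would leave the unreliable parent signals in the data. We will report the number of sequences lost. The rule is a usable one drawn from bench experience, and has not been shown to perform better than analyzing everything.

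**Scoring.** For eligible peptides, cleavage will equal 1 − (enzyme intensity / control intensity). Our working thresholds at the high dose will be 60% or above for good substrates, and from 20% to below 60% for weak ones. A decrease confined to the high dose will count, since many substrates behave that way. Some scatter is still expected. Peptides that accumulate will be analyzed separately as products.

**Interpretation.** Conclusions about debittering will cover eligible peptides only. The report will describe the enzyme's preferences for Cys, Tyr and His as untested, and will not treat their absence from the substrate list as resistance to cleavage.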